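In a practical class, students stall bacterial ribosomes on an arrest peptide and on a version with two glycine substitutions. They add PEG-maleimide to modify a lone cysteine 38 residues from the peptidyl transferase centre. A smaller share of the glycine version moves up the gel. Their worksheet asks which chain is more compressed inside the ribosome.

Cysteines beyond the tunnel label only partially, up to a level that differs between constructs.

Does the weaker shift establish compaction? It does not, because an extended chain can plateau at roughly half a compact chain's level.

What should the students measure? They should probe both chains at 20, 25, 30, 35, 40 and 45 residues, then express each labelled fraction relative to that chain's own plateau.

Which result answers the worksheet? The chain that crosses half its plateau at the greater distance shelters more residues and is more compact.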